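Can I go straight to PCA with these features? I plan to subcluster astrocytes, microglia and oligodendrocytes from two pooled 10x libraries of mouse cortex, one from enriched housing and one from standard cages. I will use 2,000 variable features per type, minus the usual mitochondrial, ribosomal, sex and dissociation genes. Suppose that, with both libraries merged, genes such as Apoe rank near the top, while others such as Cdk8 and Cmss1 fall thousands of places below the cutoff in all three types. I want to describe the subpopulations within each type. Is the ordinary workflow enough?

The detail that catches my eye is that Cmss1 and Cdk8 miss the variable features in every cell type. In mouse glial droplet data, those two can be elevated throughout one library, and the lists you mention do not cover them. When they get selected as features, they feed into PCA and can distort the subclusters. That is why dropping them from the features, with their counts left intact, is normally a sensible default.

With your rankings, that would remove nothing. Seurat computes PCA on the variable features by default, so you would get the same input, the same components and the same subclusters. You are also ranking genes with both libraries merged, so these are the very lists that PCA will use.

For each cell type, proceed as follows.

1. Start from the quality-filtered, normalized subset and its 2,000 selected features.
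2. Put your usual exclusions in `exclude`, and make sure the symbols match your annotation, because a mismatched name is silently ignored.
3. Run `VariableFeatures(obj) <- setdiff(VariableFeatures(obj), exclude)`. This edits the feature list and leaves the count matrix alone.
4. Run `ScaleData` if you used log normalization, followed by `RunPCA(obj, features = VariableFeatures(obj))`, saving the result back to your object.
5. Choose your components, then run `FindNeighbors`, `FindClusters` and `RunUMAP`.
6. Describe each subcluster by its markers, and inspect its quality metrics and library makeup as you normally would.

When you write it up, keep any comparison of the housing groups descriptive, since each is represented by a single pool. For mapping the subpopulations, your existing exclusions are enough, so go ahead with PCA as planned.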